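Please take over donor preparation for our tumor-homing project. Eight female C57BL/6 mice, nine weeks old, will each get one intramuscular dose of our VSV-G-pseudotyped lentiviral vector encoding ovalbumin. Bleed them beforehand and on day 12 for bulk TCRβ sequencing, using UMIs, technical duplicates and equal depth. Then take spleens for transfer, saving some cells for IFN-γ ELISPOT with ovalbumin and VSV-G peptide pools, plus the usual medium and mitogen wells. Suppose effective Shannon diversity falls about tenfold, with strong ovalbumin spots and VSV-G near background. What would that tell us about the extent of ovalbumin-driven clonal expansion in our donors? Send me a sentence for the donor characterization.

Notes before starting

I need to work out how much of that diversity loss I could assign to ovalbumin. Could it be technical? UMIs, duplicates and equal depth make amplification noise an unlikely source of a tenfold fall, and molecule counts would expose a poor bleed. Early interferon responses can pull lymphocytes out of blood, but that should have passed by day 12. I would accept a real shift toward dominant clones, and a large one, since a tenfold drop probably requires them to occupy tens of percent of the sampled repertoire.

What do those clones recognize? VSV-G is the obvious competitor, and its quiet wells, alongside working ovalbumin and mitogen wells, argue against a major IFN-γ response to it. But the envelope protein is only part of what I am injecting. The particles contain abundant Gag and some Pol, which can be cross-presented without being encoded. Assuming the usual human 293T producer line, they also carry human membrane proteins, including HLA, and possibly residual serum proteins. All are foreign to these mice, and neither peptide pool tests them. I cannot treat VSV-G as a proxy for the whole preparation.

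Would strong ovalbumin spots close that gap? They establish that responsive cells exist in spleen, but give me no receptor sequences to match to blood. Even a thousand spots per million splenocytes is only one cell in a thousand, and ELISPOT undercounts by an unknown factor. Ovalbumin could dominate, but there is a real risk that many expanded cells recognize something else, which matters when we interpret homing.

I am confident these measurements cannot apportion the expansion. I will freeze spare splenocytes so that ovalbumin-reactive cells can be sorted and matched to the blood clonotypes if we need that number, and send this sentence: “Immunized donors showed an approximately tenfold fall in effective blood TCRβ diversity and strong splenic ovalbumin reactivity with VSV-G responses near background, but the share of clonal expansion attributable to ovalbumin was not determined.”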